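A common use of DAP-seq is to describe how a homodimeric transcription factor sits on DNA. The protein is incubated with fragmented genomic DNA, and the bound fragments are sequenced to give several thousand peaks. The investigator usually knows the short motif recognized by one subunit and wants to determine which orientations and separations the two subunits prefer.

The known motif describes a subunit binding alone. When two sit about 0–1 bp apart, one may prefer entirely different bases, so searching for two consensus copies can miss even the commonest dimeric site. Allowing one mismatch is unlikely to help. Before declaring a tight arrangement absent, learn matrices spanning the whole site, preferably from high-throughput SELEX with full-length protein and long random inserts, leaving both halves unconstrained. Check their enrichment in peaks over shuffled peaks. Then change the informative bases of any altered half and rescan. Matches should fall sharply if that half contributes.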